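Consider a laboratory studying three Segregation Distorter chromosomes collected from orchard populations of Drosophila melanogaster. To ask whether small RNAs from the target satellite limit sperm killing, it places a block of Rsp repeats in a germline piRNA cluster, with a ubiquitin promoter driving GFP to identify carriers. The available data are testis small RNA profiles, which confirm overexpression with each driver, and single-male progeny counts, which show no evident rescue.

Sequencing establishes that a small RNA is present, but it does not establish that the RNA works. A strong promoter placed in a heterochromatic cluster may alter the production or routing of transcripts, so that an insert is overexpressed while its effect stays hidden. Additional reads or offspring cannot resolve this. The phenomenon is sparsely documented and its mechanism unproven, so each construct must be checked directly.

The decisive step is to take the marker out. Ideally it is built between loxP sites, allowing the investigator to cross in Cre, select marker-negative chromosomes, and outcross the recombinase. Other alleles must be edited or reconstructed. PCR then confirms that the repeats survived and the marker did not.

The resulting allele is the principal test, compared with its marked and parental forms on a common background. Small RNAs are sequenced from all assayed genotypes. Because insertion may depress the host cluster, its output is examined too, preferably against a marker-free empty insertion.

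Drive is measured in ten or more males per genotype. A male with D driver and N non-driver progeny has corrected transmission D/(D + wN). The viability term w is the driver to non-driver ratio among progeny of heterozygous females.

Corroboration comes from increasing the same RNAs at their native locus. Loss of Kipferl can raise satellite piRNAs in ovaries, but a rise in testes is uncertain. The mutant is therefore admissible only when replicated small RNA sequencing demonstrates that rise in testes of the assayed genotype. Since other repeats also respond, it remains supporting evidence.

Each driver is evaluated separately, including whether it depletes the RNAs relative to a non-driving control of matched repeat copy number. A haplotype that causes no depletion may ignore the supplement.

When rescue appears only after excision and the native manipulation agrees, the marker probably concealed it. When a marker-free allele overexpresses without rescue, the null applies to the dose and haplotype tested.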